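An enzymologist would assume that a flavoprotein's radical absorbs equally with or without a partner protein. I read that binding can dim it, possibly by shielding the flavin, so fitting with the separate proteins' spectra undercounts radicals.

NMR binding fits similarly give free and bound protein one signal decay rate. When the bound signal decays faster, the fit shrinks the bound population, and binding looks too weak. Both analyses freeze something that changes, and another number pays.

Now for my own job.

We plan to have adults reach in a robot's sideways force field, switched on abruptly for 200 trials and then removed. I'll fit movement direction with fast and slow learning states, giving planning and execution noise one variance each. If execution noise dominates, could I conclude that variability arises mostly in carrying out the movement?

My frozen quantity, like the spectrum and the decay rate, is planning variance, and any rise in it must be booked elsewhere. Execution variance could take it, manufacturing my conclusion. Unlike those chemists, I have no independent assay, so the trial sequence must decide.

With rotated visual feedback, planning noise appears to grow with the fast state's magnitude, and holding it constant inflates execution noise while understating planning noise. For force fields that is only a suspicion. I'll refit with fast planning variance s² + κ²x_f², where x_f is the fast state, and separately with execution noise that grows with the previous error.

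Then I'll subtract each person's noise-free trajectory and compare lag-one autocovariance, in 21-trial windows, with simulations of each model. This should discriminate better than AIC: planning noise persists and raises it, whereas execution noise provokes opposite corrections and lowers it.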